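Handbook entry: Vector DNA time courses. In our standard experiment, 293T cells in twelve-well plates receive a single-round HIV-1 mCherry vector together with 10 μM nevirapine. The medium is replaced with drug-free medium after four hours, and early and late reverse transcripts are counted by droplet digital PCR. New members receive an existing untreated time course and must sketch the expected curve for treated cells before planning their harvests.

These counts come from particles that survive the pause and actually resume copying. Fresh medium does not guarantee that they resume promptly.

1. Sketch a flat or gently rising curve for the first few hours after the change, with late products furthest behind. Suppression can outlast the pulse, so a burst is a poor prediction, and allowing for particle decay alone can still overstate recovery.
2. Plate untreated, pulsed and continuously treated wells, and give them matching medium changes. The last group reveals synthesis that leaks through the block.
3. Harvest at the change, every hour for six hours, and the following day. The final harvest helps separate delay from permanent loss.
4. Divide all counts by one untreated reference, because scaling each curve to its own maximum conceals a shortfall.
5. Compare the slope after the change with the untreated culture's initial slope. Call the release synchronized only if synthesis resumes promptly.

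The prediction has a narrow evidence base and no established mechanism. Repeat these checks whenever you alter the dose, pulse length or washing.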